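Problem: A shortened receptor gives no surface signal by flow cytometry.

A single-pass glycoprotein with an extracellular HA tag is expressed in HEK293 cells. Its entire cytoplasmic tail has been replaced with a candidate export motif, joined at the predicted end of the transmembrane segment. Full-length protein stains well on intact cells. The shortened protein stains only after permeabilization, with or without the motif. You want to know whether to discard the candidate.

Keep the candidate until you have tested the junction. Lysines and arginines just beyond a helix help seat its cytoplasmic end, following the positive-inside rule. Removing them can strand a protein in the endoplasmic reticulum (ER) even when its motif works. The full-length control restores everything at once, so it cannot identify what was missing.

1. Find the helix's cytoplasmic end in the native protein and see whether you deleted the first basic residues beyond it. If they remain, investigate other folding or export defects.
2. Make the decisive comparison among four constructs: the bare truncation, motif only, native basic residue only, and residue plus motif. Recovery only with both suggests that the junction concealed an active motif. Substitute a neutral residue in a fifth construct to separate charge from spacing.
3. Add back any amphipathic helix or lipid anchor in separate constructs.
4. Keep the small tag on the terminus opposite the cut. A fluorescent protein at the cut may stabilize the truncation and hide retention.
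5. Subtract background and divide intact-cell signal by total signal from a matched permeabilized sample. Average within each independent transfection. Include full-length, untargeted and ER-resident references, because a protein can reach the surface by default once it leaves the ER.
6. Check ER exit by endoglycosidase H resistance, with PNGase F as the fully deglycosylated control. Cytometry cannot tell you which internal compartment holds the protein.
7. If the cells make the native receptor, repeat in a knockout and remeasure every reference. The endogenous protein may assist delivery of the truncation.

Support for this control comes from partial rescue of one receptor, rhodopsin, with anchoring inferred from localization and charge not separated from spacing. Step 2 tests whether it applies to yours. Meanwhile, record sufficiency as unresolved and list any missing basic residue as a possible cause.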